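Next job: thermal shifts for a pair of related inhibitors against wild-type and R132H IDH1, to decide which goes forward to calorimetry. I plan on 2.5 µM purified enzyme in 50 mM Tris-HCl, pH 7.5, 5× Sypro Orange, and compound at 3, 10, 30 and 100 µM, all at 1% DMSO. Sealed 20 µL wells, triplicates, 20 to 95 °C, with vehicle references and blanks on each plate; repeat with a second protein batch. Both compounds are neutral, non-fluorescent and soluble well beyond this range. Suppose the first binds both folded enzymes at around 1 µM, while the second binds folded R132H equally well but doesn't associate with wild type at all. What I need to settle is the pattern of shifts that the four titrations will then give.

A ligand that binds the folded enzyme stabilises it and raises its melting temperature. Could the dye fake or hide that? These compounds are non-fluorescent and well dissolved, so optical interference or dye-binding aggregates are unlikely, and blanks would reveal them. Any dye effect on the protein is shared with the vehicle references. The doses run from partial occupancy to a large excess, and shifts usually keep growing beyond saturation.

I expect positive, dose-dependent shifts in three titrations: the first compound with both enzymes, and the second with R132H. Their sizes need not match, since they also depend on unfolding enthalpy. The second compound with wild type should stay flat, within replicate error.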